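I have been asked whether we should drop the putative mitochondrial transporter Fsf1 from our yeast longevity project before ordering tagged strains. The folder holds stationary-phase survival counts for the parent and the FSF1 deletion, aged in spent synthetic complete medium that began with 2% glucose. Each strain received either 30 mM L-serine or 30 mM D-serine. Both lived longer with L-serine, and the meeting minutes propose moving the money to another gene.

I cannot recommend dropping it from these data. Both arms contain a potentially active supplement, since D-serine can extend lifespan at 10–30 mM despite being unable to replace L-serine nutritionally. The gap between them measures only L's advantage. High-dose L-serine might also share D's unknown mechanism, and its benefit can persist without FSF1 even when the low-dose benefit requires that gene.

I will request both strains with no supplement and with each isomer at 5, 10 and 30 mM. At every dose I need L minus untreated, D minus untreated and L minus D, as mean lifespans with confidence intervals. Each strain gets its own baseline because a deletion can alter lifespan by itself. A glucose-restricted arm will show whether the mutant can still live longer at all.

The deciding dose is one where only L helps the parent. That is probably 5 mM, though the evidence covers just one strain and medium. If the deletion removes the benefit there but still responds to glucose restriction, Fsf1 deserves the tagged strains. The order should wait for that answer.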